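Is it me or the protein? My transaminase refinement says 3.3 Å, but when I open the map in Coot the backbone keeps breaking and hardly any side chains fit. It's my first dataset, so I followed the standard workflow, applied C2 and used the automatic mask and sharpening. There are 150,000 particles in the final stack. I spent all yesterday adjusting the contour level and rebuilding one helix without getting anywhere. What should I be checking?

Probably the map, so stop rebuilding for now. A true 3.3 Å map should show continuous backbone and most large side chains.

Check the hand first, because it takes minutes and ab initio gets it wrong half the time. If the helices twist left-handed, flip the map with volume flip in ChimeraX. Then dock an AlphaFold dimer. If it seems uniformly too large or small, check the pixel size.

For broken backbone, my best bet is oversharpening. Open the unsharpened map, and if the chain joins up, try B factors of minus 30 to minus 80 Å². Keep both versions open while building.

Next, look for preferred orientation. Streaks in one direction, a clustered orientation plot and a wide spread in directional FSC give it away. Repicking for rare views may help, but severe cases need data tilted by 30 to 40°.

The 3.3 Å could also be inflated. If the corrected FSC falls well below the tight-mask curve, use a wider, softer mask. If it never reaches zero, remove duplicate particles.

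Finally, run a three-class ab initio and heterogeneous refinement, then non-uniform refinement of the best class in C1. Clearer density suggests junk particles or inappropriate C2, so reapply symmetry only if both subunits match. If just one region stays poor in the local resolution map, it's probably mobile, and you should build the core first.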